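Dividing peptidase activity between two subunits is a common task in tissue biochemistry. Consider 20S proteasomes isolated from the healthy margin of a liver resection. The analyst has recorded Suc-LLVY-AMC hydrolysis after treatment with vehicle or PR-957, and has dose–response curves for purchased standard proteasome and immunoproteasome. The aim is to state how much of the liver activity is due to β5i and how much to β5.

An inhibitor dose must be calibrated on the least sensitive form of its target. For PR-957, this is the β1–β2–β5i intermediate, which liver can contain. A dose barely sufficient for immunoproteasome leaves this form partly active, inflating the apparent β5 contribution at the expense of β5i. The analyst should therefore add a curve for purified β1–β2–β5i, select a dose that abolishes its activity while preserving that of standard proteasome, and estimate the β5i share there as 1 − treated rate/vehicle rate. Because supporting evidence is sparse, each laboratory should verify this window itself.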